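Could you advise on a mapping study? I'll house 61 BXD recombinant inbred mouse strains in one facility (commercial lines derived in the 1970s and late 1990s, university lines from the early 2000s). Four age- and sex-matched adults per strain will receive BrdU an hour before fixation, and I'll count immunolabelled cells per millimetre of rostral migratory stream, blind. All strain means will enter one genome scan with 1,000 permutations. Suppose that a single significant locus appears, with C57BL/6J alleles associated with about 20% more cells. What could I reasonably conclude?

The obvious reading is that a variant in this region influences S-phase cell numbers in the stream. Pooling lines from different eras could mislead you if the sets differed in cell counts, perhaps through accumulated mutations, and also differed strongly in allele frequency at this locus. However, every set descends from the same two parental strains, with each allele expected in about half its lines, so such an alignment is unlikely. Shared housing also removes supplier conditions as a likely cause.

The straightforward reading holds. You have a genome-wide significant locus for labelled cells per millimetre, with C57BL/6J alleles raising the count, although the gene remains unidentified and 20% is probably somewhat overestimated.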